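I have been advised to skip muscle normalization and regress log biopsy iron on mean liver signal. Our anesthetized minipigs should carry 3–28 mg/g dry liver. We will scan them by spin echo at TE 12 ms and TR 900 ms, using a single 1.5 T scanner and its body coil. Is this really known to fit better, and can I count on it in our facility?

Yes, it is known to fit better. In iron-loaded minipigs at TE 12 ms, TR 300–1000 ms and up to 34 mg/g, liver signal alone beats the liver/muscle ratio. At your TR, the advantage is a few hundredths of R². This is secure for at least one 1.5 T body-coil scanner, which makes it the right default for yours, though it doesn't guarantee your scanner's stability.

You can confirm that locally. Take scans with biopsy values from several sessions, and fit ln(iron) once to mean liver signal and once to the ratio. Compare prediction errors while holding out one entire animal at a time. Retain the ratio if it ties or wins, or if the two tissues move together from session to session. You would also want it if you changed to TR 1200 ms, where it has a slight edge.

For your 900 ms protocol, fix the gain, track drift with a phantom, and start with liver signal alone.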